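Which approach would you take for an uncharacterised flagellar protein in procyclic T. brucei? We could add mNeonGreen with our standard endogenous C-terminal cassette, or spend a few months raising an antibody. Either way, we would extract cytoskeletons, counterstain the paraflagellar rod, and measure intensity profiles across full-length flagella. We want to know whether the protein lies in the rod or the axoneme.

Tagging means observing an altered gene product, and alterations can change when a protein is put in place. Your cassette replaces the 3′ untranslated region and might disturb protein contacts. Possibly for one of those reasons, C-terminal fusions of late axonemal proteins can appear prematurely in growing flagella, hiding their normal preference for the old one.

That could well happen to yours. To mislead you, however, it needs a conclusion that depends on arrival time. You are asking which structure holds the protein, and this artefact leaves axonemal localisation intact. Early or late entry would put the peak in the same position across a finished flagellum.

Use the cassette and save the months. Choose well-spread flagella, draw profiles perpendicular to their length, and see whether the green peak coincides with the rod stain or runs beside it along the axoneme.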